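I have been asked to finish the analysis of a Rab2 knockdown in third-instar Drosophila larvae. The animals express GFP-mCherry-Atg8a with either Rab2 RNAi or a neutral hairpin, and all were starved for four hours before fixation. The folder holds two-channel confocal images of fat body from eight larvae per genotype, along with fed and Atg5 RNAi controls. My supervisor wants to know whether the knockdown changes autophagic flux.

Is there any reason not to count puncta? There would be in garland nephrocytes, which seem to digest this reporter so quickly that large vesicles are missing and mCherry is erratic. In those cells I would measure whole-cell GFP against controls and take dimming as more autophagy, after checking the direction, since labs disagree about it.

These images are of fat body, however. This tissue forms large reporter-positive vesicles, so conventional scoring is appropriate.

I will blind the filenames, outline the cells, and detect puncta with one fixed threshold per channel. Spots with both colors count as autophagosomes or other unacidified structures. Red-only spots count as autolysosomes, because acid quenches GFP. For each larva, I will calculate both counts per cell area, plus red-only puncta divided by total puncta. The genotype comparison will use larvae as replicates.

Starved controls should have more red-only puncta than fed ones, and Atg5 RNAi should suppress that rise. Provided they do, I will read a loss of red-only puncta with Rab2 RNAi as reduced flux.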